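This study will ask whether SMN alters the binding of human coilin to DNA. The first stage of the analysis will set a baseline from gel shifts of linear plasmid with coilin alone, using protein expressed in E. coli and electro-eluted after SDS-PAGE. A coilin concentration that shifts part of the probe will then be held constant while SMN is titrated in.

Gel-purified coilin still contains bacterial RNA, which lowers its DNA binding, so an untreated baseline would confound every SMN comparison. We will therefore pretreat coilin with RNase and titrate it beside mock-treated stock. Probe with enzymes alone will control for RNase A binding DNA, and treated coilin without probe for carried-over DNA. We will accept a partial shift only after verifying that the protein is soluble and its RNA gone. Failing that, we will attempt anion exchange, or on-column urea washes and refolding, and verify again. SMN titrations will begin once a preparation qualifies.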